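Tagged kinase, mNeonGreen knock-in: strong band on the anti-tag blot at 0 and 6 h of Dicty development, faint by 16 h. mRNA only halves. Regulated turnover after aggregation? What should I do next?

Regulated turnover is plausible, but these data don't yet show it. The tag itself could be responsible, or half as much mRNA, translated less efficiently, could give the same drop with no change in half-life. I'd first check that the loss is real and belongs to the kinase, then measure stability.

1. Rule out sample preparation. Late structures are harder to extract, and Dicty lysates are rich in proteases. Lyse directly in hot SDS buffer and normalize to a total protein stain, since actin changes during development. Lysing 0 and 16 h cells together will reveal degradation in the tube. Inspect the whole blot, because a band near 27 kDa suggests tag cleavage.

2. Check the tag, which can alter translation or stability. In Dicty, fusions ending in mNeonGreen can lose most of their fluorescence by the slug stage, possibly because its free C-terminus triggers degradation. This may not hold everywhere, so test yours. Blot the untagged parent if you have a kinase antibody. Otherwise, use targeted mass spectrometry or a small epitope knock-in, ideally at the other end. If a C-terminal mNeonGreen is to blame, move it to the N-terminus, or use the yellow protein Achilles if the tag must come last. Confirm that your strain develops on schedule.

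3. Find when the drop happens. Sample protein and RNA every 2 h from 6 to 18 h, and photograph the structures. Image slugs too, since a kinase retained only in prestalk cells would look faint in a bulk lysate.

4. Compare half-lives at 6 h and during the decline, while the band is still measurable. Start with about 500 µg/ml cycloheximide and sample at 0, 0.5, 1, 2 and 4 h alongside vehicle controls. Dissociate both stages alike so the drug gets in, and confirm that translation stops. Trust the early points most, because the drug also stalls development. Once the tag is ruled out, faster decay at the later stage is the evidence you need.

5. If decay accelerates, try MG132 and look for ubiquitin after a denaturing pulldown. Proteasome inhibitors work unevenly in Dicty, so a negative result means little unless bulk ubiquitin conjugates accumulate. If decay is unchanged, check the transcript's polysome loading.

I'd combine steps 1 and 3 next, including twofold dilutions of the 0 h lysate to put a number on "faint." If your tag is C-terminal, start step 2 now too.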